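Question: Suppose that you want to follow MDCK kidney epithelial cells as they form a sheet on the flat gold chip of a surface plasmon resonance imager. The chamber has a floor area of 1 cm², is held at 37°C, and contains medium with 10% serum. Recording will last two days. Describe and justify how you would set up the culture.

Model answer: The instrument probes only a few hundred nanometres above the metal, far less than the height of a cell. Whenever the sensing zone is so much thinner than the object, the response depends on how much of the object lies flat against the surface. Loosely attached or widely spaced MDCK cells would therefore read weakly, and a healthy culture could be judged slow to form a sheet.

That reasoning cannot identify the best coating. For Caco-2 on gold nanocups, polyethyleneimine (PEI) can beat bare gold with serum, poly-L-lysine and collagen IV, and 20,000 cells per 96-well plate well reads more stably than 10,000. Reports are mixed even there, so a benefit for MDCK is only a suspicion.

I would compare all four surfaces, titrating PEI around 100 µg/mL. I would apply it for two hours at 37°C, wash twice with sterile water, and take the baseline in medium. Scaling from a standard well suggests trying densities around 60,000 cells per chamber. If PEI helps, I would adopt the lowest concentration that saturates the signal with consistent replicates and healthy cells.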